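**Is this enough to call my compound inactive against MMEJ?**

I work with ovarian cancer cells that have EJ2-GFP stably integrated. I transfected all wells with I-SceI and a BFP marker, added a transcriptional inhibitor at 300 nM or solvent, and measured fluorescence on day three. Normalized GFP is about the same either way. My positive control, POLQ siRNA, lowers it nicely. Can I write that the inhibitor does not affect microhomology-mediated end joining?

**Best answer**

First find out what your inhibitor does to those cells without I-SceI. A drug can generate GFP from an integrated reporter on its own. If it halved repair and supplied a similar amount of background, you would see exactly this result. BFP normalization cannot fix that, and your siRNA only shows that the reporter responds to polymerase theta.

Set up solvent and 300 nM inhibitor, each with I-SceI or empty vector, and harvest on day three. Look at the empty-vector pair before anything else. If they agree, your reading is reasonable. They may well agree, as the evidence for this problem is limited to a BET inhibitor in one EJ2-GFP line. Still, check every drug in every reporter you use.

If background climbs appreciably compared with what I-SceI induces, report the assay as confounded. Don't rely on subtraction, because the two sources may not simply sum. Switch formats instead:

1. Cut a non-replicating MMEJ reporter plasmid in vitro. A good design has 6-base microhomologies set 10 bases back from the break.

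2. Give cells lacking the integrated cassette about two hours of drug or solvent, then transfect the cut plasmid with BFP.

3. For both treatments, transfect separate wells with the intact reporter and BFP. This matters for a drug that alters expression.

4. Run flow after 24 hours, and verify that cell cycle profiles have not shifted.

5. Multiply positive cell count by mean intensity for the reporter, and divide by the same product for BFP to get F. Percent repair is 100 × F(cut)/F(intact). Compare drug with solvent.

Your siRNA should remove much of this signal, perhaps three quarters, while a DNA-PKcs inhibitor should raise it severalfold.

If your compound lowers plasmid repair, word the conclusion cautiously. A one-day assay without native chromatin or replication cannot prove what happens at chromosomal breaks over three days.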